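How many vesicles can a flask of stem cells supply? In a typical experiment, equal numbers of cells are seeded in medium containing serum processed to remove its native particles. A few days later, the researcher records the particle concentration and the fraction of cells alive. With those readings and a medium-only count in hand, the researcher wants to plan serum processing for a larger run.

Net yield is approximately secretion rate per cell × average cell number × time. The living fraction cannot reveal cell number, which may lag when 100 kDa filtration strips serum proteins and growth factors, even at 10% supplementation.

Protecting that term favors precipitation, which leaves about half the protein rather than an eighth, with similar background. Bring serum to 10% w/v polyethylene glycol 6000, chill overnight at 4°C, and pellet the precipitate at 1,500 × g for 30 minutes. Supplement medium with 5% sterile-filtered supernatant. Since validation is sparse, run growth curves beside untreated serum before scaling up.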